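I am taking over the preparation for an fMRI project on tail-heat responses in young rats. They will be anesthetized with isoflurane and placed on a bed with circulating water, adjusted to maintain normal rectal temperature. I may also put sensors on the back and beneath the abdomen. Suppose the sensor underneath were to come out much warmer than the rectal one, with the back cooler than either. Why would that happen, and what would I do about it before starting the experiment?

That pattern is well established in isoflurane-anesthetized mice on water-heated MRI cradles. Contact over the pipes can reach 45 °C or more while the core is normal and the back is around 35 °C. Its size varies greatly with the setup, so I can't carry those numbers over to rats.

The probable explanation is that all the animal's net heat loss has to be made up through one small area of skin, which requires a hot floor. Finding the pattern would tell me there is hot contact. It would not confirm that explanation or give the temperature within the skin, since the sensor may mostly register the floor.

I still care, because heat nociceptors in hairless paw skin start firing around 40–42 °C, and ongoing heat can mask brief pain elsewhere. Whether a cradle actually changes pain responses remains an open question.

Here is my order of work.

1. I'll find the water temperature needed to hold rectal temperature. If about 38 °C or less will do, the floor cannot be noxiously hot and I'll keep it.

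2. Otherwise, I'll calibrate thin fiber-optic probes inside the magnet. They can read several degrees low there, enough to make a bad bed look acceptable.

3. In a few rats with stable rectal temperatures, I'll measure several belly sites directly over the pipes, since a sensor between pipes could miss the peak.

4. If all sites are within 2 °C of rectal, I'll keep the bed. If they are higher but short of about 40 °C, I'll warm the surroundings, cool the water and measure again.

5. If any reaches about 40 °C, I'll move to a grid in a chamber with separately heated floor and shell. In mice, air at 36.0 °C removes the hot spot, with rectum, back and belly held at 36.3 ± 0.5 °C. I'll start from that air setting, adjust it for the rats, and begin imaging once all three sites agree at their normal target.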